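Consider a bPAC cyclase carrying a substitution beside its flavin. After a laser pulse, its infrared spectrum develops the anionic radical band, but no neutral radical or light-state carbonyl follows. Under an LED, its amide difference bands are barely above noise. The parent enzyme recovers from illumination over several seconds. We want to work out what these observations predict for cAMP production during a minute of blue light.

Molecules activate at rate ΦσI (quantum yield × cross-section × photon flux) and recover at 1/τ. Balancing ΦσI(1 − f) = f/τ gives the lit fraction f = ΦσI/(ΦσI + 1/τ).

Pulsed signals scale with Φ, yet even tiny Φ gives half occupancy when ΦσIτ = 1. FTIR scales with f(light) − f(dark), subtracting away any protein already active. Neither measurement therefore excludes near-wild-type efficiency.

Look for a small visible red shift under sustained light as a clue, then decide by measuring dark and continuously illuminated rates across ATP concentrations alongside wild type.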